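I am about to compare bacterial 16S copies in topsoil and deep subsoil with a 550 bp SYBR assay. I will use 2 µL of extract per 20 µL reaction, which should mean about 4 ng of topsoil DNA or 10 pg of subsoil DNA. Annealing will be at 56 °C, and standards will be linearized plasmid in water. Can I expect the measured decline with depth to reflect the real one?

Loading equal volumes means that your groups will differ in bulk content as well as in target. A bias shared by two groups cancels in their ratio, but one that follows bulk content stays in, and looks like part of the effect under study.

Topsoil wells will hold 0.2 ng/µL of DNA. Subsoil wells will hold 0.0005 ng/µL, and most of your standards will be similarly sparse. At such low concentrations, amplicons of this length can lose much of their per-cycle gain. The reason is unproven, though adsorption to plastic is a candidate. Subsoil and standards would lag together while topsoil ran ahead, so expect inflated topsoil counts and an exaggerated decline, if your mix is susceptible. An acceptable standard curve would not exclude this.

Raise the total DNA in all the wells by making up a single master mix with 0.05 ng/µL carrier. Treating just the standards would leave the subsoil lagging and undercounted. Salmon sperm DNA is suitable, but with universal 16S primers you need to check that it adds no signal to the blanks. Before running the profile, compare efficiencies from individual curves for topsoil, subsoil and both ends of the standard series. Trust the depth ratio once they agree, somewhere between 70 and 110%.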